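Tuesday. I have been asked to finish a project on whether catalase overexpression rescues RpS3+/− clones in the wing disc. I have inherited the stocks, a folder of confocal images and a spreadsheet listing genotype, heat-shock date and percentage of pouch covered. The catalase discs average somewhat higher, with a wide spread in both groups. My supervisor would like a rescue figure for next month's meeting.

Minute clones cover far less pouch in males than in females, although border apoptosis is not detectably different. My spreadsheet omits sex, so this apparent rescue could just reflect extra females. I will repeat the cross, pick females before dissecting, and heat-shock catalase and control larvae together. Switching to autosomal FLP would not spare me the sorting, because the gap persists there. Alongside loser area over pouch area, I will count the fraction of dying losers within 8 µm of winners. I need that to fall before claiming reduced competitive death.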